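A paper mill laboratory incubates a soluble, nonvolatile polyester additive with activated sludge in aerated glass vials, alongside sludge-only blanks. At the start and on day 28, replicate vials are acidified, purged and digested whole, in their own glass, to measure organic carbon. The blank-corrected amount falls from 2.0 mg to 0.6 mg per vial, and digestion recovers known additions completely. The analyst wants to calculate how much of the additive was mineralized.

The usual approach equates carbon loss with biodegradation, which fails for filtered samples when fragments sorb, even after a clean three-hour check. The balance shows why:

Initial carbon = dissolved + sorbed + biomass + CO₂.

Filtering leaves only the first term, so the loss includes sorbed carbon, and oxygen uptake is needed to establish biodegradation. Here, however, each vial is digested whole. Carbon on sludge or glass still counts as remaining, so the loss represents CO₂. The ordinary subtraction therefore holds without respirometry, and mineralization is 100 × (2.0 − 0.6)/2.0, or 70%.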